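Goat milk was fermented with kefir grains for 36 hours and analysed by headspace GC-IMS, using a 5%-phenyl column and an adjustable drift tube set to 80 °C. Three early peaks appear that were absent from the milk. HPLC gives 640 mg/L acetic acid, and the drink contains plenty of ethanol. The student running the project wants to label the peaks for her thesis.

The natural first move is to inject acetic acid and accept whatever matches in retention and drift time. Consider, though, how a peak forms. The acid must leave the liquid, survive the column and compete for charge. It favours water, and even 700 mg/L may give no signal. Ethyl acetate and diacetyl enter the headspace readily, and on some setups they occupy three of the acid's positions. A match plus an HPLC value therefore cannot settle the labels. Laboratories differ on this overlap, so she must test her own instrument.

1. Because positions may be shared, run acetic acid, ethyl acetate, diacetyl and ethanol individually. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

2. Because presence does not guarantee detection, measure a similar low-yeast ferment assayed at 640 mg/L or more, or spike the kefir with acid at matched pH. This is the deciding test, since peaks that fail to appear or grow are unlikely to be acid. A sensitive instrument may show a real response.

3. If the acid fails, provisionally relabel only peaks matching the ester or diacetyl standards. Record the overlap and report the acid by HPLC.

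4. Seek GC-MS confirmation, which is easiest for diacetyl. Scanning only above m/z 47 loses the acid's ions at 43 and 45 and the ester's main ion at 43.

5. If peaks overlap, measure 50 ppm acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C, as hardware permits. Heat moves diacetyl earlier relative to the acid, possibly onto another acid peak, so inspect the whole range and watch for a mixed dimer. Noise rises too, so choose the lowest clean temperature, perhaps 120 °C. A polar column is the alternative.

6. Repeat the standards at that temperature and verify separation in ethanol-rich kefir, checking ethyl acetate separately.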